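## Leftover density after nucleotide dilution

When assigning leftover density in a ribosome cryo-EM map, you usually consult the final buffer and homologous structures. You would expect a nucleotide at 1 μM to appear only in its GTPase. Yet after assembly in about 0.5 mM GMPPCP, pelleting and resuspension at a nominal 1 μM, density resembling GMPPCP can appear at the small-subunit latch, between h18, h34 and uS3. The evidence is anecdotal and concerns rabbit ribosomes on truncated mRNA with human Pelota and Hbs1l. Whether it extends to other nucleotides or complexes isn't established.

Homology suggests another candidate, because density at the yeast mRNA entrance is assigned to the Hbs1 N-terminal domain. In maps of these mammalian complexes, however, that contact is absent. The Hbs1l N-terminal extension is not visible, although the other domains are well resolved.

One guess is that GMPPCP enters the vacant mRNA channel during assembly and stays through pelleting and dilution. It could instead bind from the final buffer, or the density could be a co-purified nucleotide, RNA fragment or short peptide.

## Checking density in a vacant mRNA channel

Take the cheap steps straight away. Account for Pelota's β3′-β4′ loop, which enters the channel. List every reagent at its highest concentration during preparation. If you have maps with a vacant channel made with and without the nucleotide, compare the site at matched resolution. Both need the same bound factors, or lost density could simply be lost protein. Then try fitting the added nucleotide to compact density before invoking a homolog's flexible domain. A co-purified nucleotide could fit equally well, so the comparison matters: density that tracks the reagent supports a ligand from your preparation, whichever step it entered at.

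Omitting or substituting the nucleotide is a direct test if the factors stay bound, but it costs a new dataset, and omission could lose the trapped Hbs1l complex. Do this after the cheap checks, and only if your conclusions depend on the answer.

Homology remains the right guide when density has the shape of a protein fold or connects to a modeled chain.

## Deciding what to model at the latch

If the nucleotide fits, start by reporting it as a probable reconstitution artifact. State the assembly concentration and draw no mechanism from it. The assignment is holding up if the density weakens or disappears in comparable maps that lack the reagent but retain the same factors, and in that case you should keep it. If the nucleotide fits poorly, or the density persists without it, test other candidates or leave the site unmodeled.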